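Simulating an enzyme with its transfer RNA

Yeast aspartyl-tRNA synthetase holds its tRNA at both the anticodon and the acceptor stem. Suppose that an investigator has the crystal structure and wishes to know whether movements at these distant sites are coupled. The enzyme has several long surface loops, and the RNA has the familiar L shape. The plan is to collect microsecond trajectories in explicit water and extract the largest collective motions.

Structural decay also produces large collective motions, so the solvent giving the most movement is not necessarily sampling best. Combined with ff19SB/OL3, polarizable O3P can start to disorder loops, termini and metal sites well before a microsecond has passed. Production work should use fixed-charge water.

That choice also needs a control. OPC may preserve a complex for half a microsecond and later disrupt its interface or an intricate RNA fold. The investigator should therefore run ff19SB/OL3 in OPC beside ff14SB/OL3 in SPC/E, with compatible ions and secured structural metals, beginning with about four 500 ns replicas apiece.

Three checks precede any interpretation. First, contacts at both binding sites and within the tRNA elbow are followed for the full duration. Second, RMSD is computed separately for enzyme and RNA. Third, principal component loadings are mapped onto the structure to expose modes that merely describe fraying.

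Few complexes have been examined in this way, and stability does not prove accuracy. Coupling is most credible when both models show it in an intact complex.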